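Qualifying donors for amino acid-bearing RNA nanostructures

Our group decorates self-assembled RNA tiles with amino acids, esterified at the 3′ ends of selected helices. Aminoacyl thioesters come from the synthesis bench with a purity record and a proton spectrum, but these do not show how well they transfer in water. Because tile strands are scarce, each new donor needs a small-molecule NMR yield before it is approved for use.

1. **Take an unprotected nucleoside, normally adenosine, as the acceptor.** This decision has the greatest bearing on whether a good donor passes. Nucleosides approximate the reactivity of the singly charged phosphodiester at a helix end. The more soluble 5′-mono-, di- and triphosphates react much less, so they can fail sound donors. Reactivity trends suggest that their added charge makes the diol less acidic. The 5′-hydroxyl reacts too little to need protection.

2. **Prepare 20 mM acceptor and 200 mM free-amine thioester in 0.5–1 M MES, pH 6.5, at room temperature.** Deal with poor solubility by lowering the nucleoside to 2 mM. N-acylated donors do not transfer, and pH 8–9, though faster, erodes yield, selectivity and ester lifetime.

3. **Collect spectra for a day or longer.** Sum the H1′ integrals of the 2′-, 3′- and bis-esters, then divide by those of all nucleoside species. A simple alanine thioester makes a useful benchmark at about 20–25%.

4. **Include 2′-deoxy, 2′,3′-dideoxy and 5′-monophosphate controls.** The first two should remain almost untouched, confirming diol selectivity. The third checks the phosphate penalty locally, because experience elsewhere is mixed and it may not apply everywhere.

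5. **Verify passing donors on a labelled duplex.** Unpaired RNA also reacts at internal 2′-hydroxyls, exaggerating end loading. DNA with one terminal ribonucleotide is another way to isolate the end reaction.

6. **Use cold denaturing gels near pH 5.** These conditions keep the esters intact. A duplex with a 3′-phosphate on the labelled strand should be nearly blank.

7. **Respect the assay's scope.** Small differences between donors may not survive on tiles, and overhangs or catalytic folds alter yields. For enzymes, organic solvents or donors able to acylate phosphates, requalify the acceptor by testing nucleoside, monoester and diester beside a short RNA.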